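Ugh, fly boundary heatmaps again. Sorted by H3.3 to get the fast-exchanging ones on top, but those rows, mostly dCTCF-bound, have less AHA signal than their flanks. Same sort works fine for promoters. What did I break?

Probably nothing. At dCTCF-bound H3K27me3 boundaries in fly cells, H3.3 can peak where turnover is lower than in the flanks, even though the two rise together at promoters. H3.3 reflects which variant is deposited and how long it stays, so slowly replaced nucleosomes could be rich in it, though that mechanism is untested. Assuming this is CATCH-IT, sort on AHA instead and group boundaries by bound protein. Trust group averages over single rows, with GAF sites as a control where both signals should rise.

Before calling them slow, check occupancy. AHA reports newly made histones in recovered nucleosomes, and dCTCF sites tend to be nucleosome depleted. Few nucleosomes means little signal, however fast they exchange.

The quickest check is to plot the MNase input in the same row order. If it has the same dip, calculate log2(AHA/input) in 25 to 50 bp bins, masking those with little input coverage. Then score the nearest one or two nucleosomes on each side, centered on the dCTCF motif, and sort on those.

If the dip survives, check that both libraries use the same fragment range, roughly 120 to 180 bp. Short fragments protected by insulator proteins can inflate the input and depress the ratio. Also check that the H3.3 is input normalized.

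If well-covered nucleosomes still have high H3.3 and low AHA, they are probably slower. A short pulse series would help rule out exchange so fast that label is lost during handling. Split off boundaries within 1 kb of a TSS first, since nearby promoters can brighten the flanks.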